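Activity at the expected place on a gel is easily taken to mean that a mutant enzyme still works. With EGFP-tagged SOD1 in mouse cells, that can be wrong, because the cells' own SOD1 runs almost alongside it on native gels. Untransfected cells expose the borrowed signal. In general, what remains at a position after one contributor is disabled may belong to another.

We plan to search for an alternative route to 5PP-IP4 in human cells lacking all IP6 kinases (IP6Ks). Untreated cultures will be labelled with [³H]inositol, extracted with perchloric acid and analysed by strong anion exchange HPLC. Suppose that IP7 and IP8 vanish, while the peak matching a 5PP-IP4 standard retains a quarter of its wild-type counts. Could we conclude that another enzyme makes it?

That claim would rest on position alone. The surviving counts, like the host's SOD1 activity, may come from a different molecule, and we could end up hunting an enzyme that does not exist.

A strong but incomplete fall is the known pattern in one pyrophosphate-rich line. The remnant appears to be a co-eluting species, perhaps an IP5 isomer, but is unidentified. Our supposed result would support only that about three quarters of the peak is IP6K-dependent, assuming the contaminant stays constant.

First use standards to distinguish the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak, which rises in knockouts and must be integrated separately. Confirm the lipid-normalised ratio in three experiments. Then, before proposing another route, treat the remnant with a DIPP phosphatase beside authentic 5PP-IP4. If they are the same compound, both should be digested.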